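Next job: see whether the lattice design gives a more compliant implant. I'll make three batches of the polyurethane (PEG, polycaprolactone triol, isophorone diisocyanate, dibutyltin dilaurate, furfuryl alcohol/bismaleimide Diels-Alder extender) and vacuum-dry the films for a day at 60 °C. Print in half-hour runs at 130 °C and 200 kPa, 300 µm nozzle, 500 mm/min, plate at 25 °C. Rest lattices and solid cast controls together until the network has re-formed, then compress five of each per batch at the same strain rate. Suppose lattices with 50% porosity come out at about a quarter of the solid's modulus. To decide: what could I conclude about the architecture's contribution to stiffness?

I'm comparing printed lattices with cast solids, so I need to consider whether printing changes the polymer as well as its shape. Could 130 °C decompose it? Residual tin catalyst can promote urethane exchange, and PEG can oxidise, but these are dried, aliphatic urethanes heated for only half an hour, well below the roughly 200 °C at which breakdown usually becomes rapid. The material flows because the Diels-Alder links open, as intended. Substantial degradation seems unlikely.

Could the network come back differently? Incomplete recovery would soften the struts, but I'm waiting until it has re-formed. Freed maleimides can also react irreversibly with each other, though over this short run I'd expect a modest effect, and extensive reaction would show up as failing extrusion.

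For scale, removing half the material would leave at most about half the modulus, even with every strut aligned to the load. Real lattices also bend and concentrate load at their junctions, and the rough open-cell rule of relative density squared gives 0.25. Processing would have to halve the polymer's modulus to explain the drop beyond simple material removal, and neither mechanism looks that large.

I'd conclude that the porous architecture accounts for most or all of the roughly fourfold reduction in apparent compressive modulus. About twofold comes from having half the material, and about another twofold from how that material carries load. This is ordinary behaviour at 50% porosity, so it shows that my lattice is more compliant under these test conditions, without showing that this pattern outperforms others of equal porosity.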